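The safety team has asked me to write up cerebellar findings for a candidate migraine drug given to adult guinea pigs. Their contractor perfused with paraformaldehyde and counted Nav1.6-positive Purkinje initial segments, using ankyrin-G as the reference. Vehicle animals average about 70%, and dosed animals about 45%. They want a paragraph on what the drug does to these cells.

Vehicle animals at 70% worry me, because healthy mice would be almost entirely positive. Paraformaldehyde or weak antibody binding can conceal channel unevenly across groups, creating a deficit that disappears on restaining. I will not write even "decreased Nav1.6" yet. I will request glyoxal-fixed tissue and pilot better antibodies on controls, which also checks whether this mouse approach transfers. Since ankyrin-G clutters the granule layer, I will locate segments by their Kv1.2-positive pinceaux, confirm that both groups retain those, and compare the percentage containing Nav1.6 per animal.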